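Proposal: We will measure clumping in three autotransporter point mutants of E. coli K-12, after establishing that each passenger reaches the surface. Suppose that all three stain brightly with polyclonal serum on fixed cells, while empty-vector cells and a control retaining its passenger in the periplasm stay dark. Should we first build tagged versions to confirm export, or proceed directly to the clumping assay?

Review: Export here rests on antibody binding to altered proteins, and alterations can put binding sites out of reach. A precursor-specific antibody can overlook precursor in vesicles, possibly for that reason. In passengers, one substitution can extinguish polyclonal staining despite continued export and a normal Western, apparently by changing the fold, so a dark mutant would need separate evidence.

But masking takes signal away, and can mislead you about export only when staining is missing. In your scenario every mutant is bright, and the controls show that the serum is specific and isn't entering cells. That is good evidence of export, and tags wouldn't change the call. Take the second course: report the passengers as surface-exposed and start the clumping assay.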